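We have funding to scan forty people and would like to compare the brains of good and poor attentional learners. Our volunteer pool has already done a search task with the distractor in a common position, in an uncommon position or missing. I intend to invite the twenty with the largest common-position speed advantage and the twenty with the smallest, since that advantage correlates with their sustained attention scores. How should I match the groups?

Match them on capture, or you may scan groups that differ mainly in distractibility, since greater capture leaves more to suppress. Calculate it as uncommon-position minus no-distractor time, using uncommon-position trials withheld from the advantage score. Check whether the sustained attention link survives partialling it out.

Before inviting anyone, estimate the advantage's split-half reliability, corrected as 2r/(1 + r), with and without bivariate outliers. A few unusual volunteers can make it look stable. If it approaches zero without them, most invitations would be decided by noise, so postpone scanning.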